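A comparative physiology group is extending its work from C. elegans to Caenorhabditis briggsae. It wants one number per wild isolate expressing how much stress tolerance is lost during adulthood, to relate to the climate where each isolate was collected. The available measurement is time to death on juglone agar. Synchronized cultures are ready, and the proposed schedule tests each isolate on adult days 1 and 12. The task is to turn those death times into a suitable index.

The customary index is 1 − T(12)/T(1), where T(a) is median survival at adult age a. It captures the full decline only if day 1 is the peak. In C. elegans, juglone resistance can peak near day 3, with T(1) below T(12), making the index negative despite real deterioration.

To see why, take a simple model in which damage accumulates at a rate proportional to uptake U(a), and death occurs at a defensive capacity D(a). Then:

T(a) ∝ D(a)/U(a)

Survival rises whenever defenses strengthen or uptake falls faster than defenses do. Greater juglone uptake in young adults is plausible but untested. Strengthening is plausible too: C. elegans resistance in liquid can increase until roughly day 6 at 42°C and day 10 in severe peroxide, the latter even when feeding is impaired.

Since T need not fall steadily, the reference must be measured:

Loss = 1 − T(12)/T(observed peak age)

Since T cannot separate D from U, other stressors are also needed. The procedure follows.

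1. Predict each assay separately, provisionally ranking days 3, 12 and 1 from best to worst on juglone, and early adults above old on 37°C plates. Results conflict even among C. elegans labs, so pilot all doses and ages in C. briggsae.
2. Above all, locate each isolate's peak using days 1, 3, 5, 8 and 12, recording hours since the final molt. Use day 3 as the only reference only where the pilot supports it.
3. Expose staggered cohorts simultaneously to one fresh plate batch, starting at 240 µM. Score hourly, with at least three biological replicates of twenty per age.
4. Add 2–4 mM paraquat, scored daily, and heat, which removes uptake from the problem.
5. Block internal hatching with 25 µM FUdR from adulthood. Because FUdR can itself alter survival, repeat early juglone and heat comparisons without it.
6. Compare rankings, regarding a juglone-only reversal as assay-specific. Probe exposure through pumping and dye permeability, and replicate unexpected orders before attributing them to D or U.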